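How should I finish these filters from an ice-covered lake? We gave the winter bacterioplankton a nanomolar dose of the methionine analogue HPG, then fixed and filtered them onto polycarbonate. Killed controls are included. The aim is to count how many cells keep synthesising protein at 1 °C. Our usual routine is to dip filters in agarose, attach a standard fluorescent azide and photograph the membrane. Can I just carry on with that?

That routine would make weakly labelled winter cells look inactive. Click the filters before any agarose touches them, because embedding first roughly doubles background. Use 5–10 µM picolyl azide, which chelates copper and reacts more efficiently. Standard azide may reveal only half as many cells, and adding more will not fix that. Embed afterwards if you need CARD-FISH. Finally, dry the filter cell-side down on a slide coated with 3% gelatine and peel it off, leaving about a third of the background. Evidence is sparse, so compare spare wedges and check cell recovery.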